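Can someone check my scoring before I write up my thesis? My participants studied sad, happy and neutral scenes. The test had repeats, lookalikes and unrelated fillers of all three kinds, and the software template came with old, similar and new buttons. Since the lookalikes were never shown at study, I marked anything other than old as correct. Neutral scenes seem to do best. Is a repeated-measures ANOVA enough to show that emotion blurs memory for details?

The ANOVA is suitable, but split those two buttons apart first. "Similar" suggests that the participant retrieved the studied scene and saw a difference. "New" is what they would press if the studied scene never occurred to them. By pooling the answers, you award points for forgetting.

For each person and emotion, take the share of lookalikes called similar minus the share of fillers called similar, and run your ANOVA on that. Your neutral advantage could vanish or even flip. Score recognition separately, as "old" to repeats minus "old" to fillers.

You can also list "new" to lookalikes minus "new" to repeats for readers used to it, without calling it success. Expect only about 10–20% with three buttons.

Next, look at whichever category has the fewest "similar" answers to lookalikes. A surplus of "old" points to confusion with the original, while a surplus of "new" points to failed retrieval. These readings are not certain, so check your instructions and whether repeats also attract "similar," which would suggest that people used it for "unsure."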